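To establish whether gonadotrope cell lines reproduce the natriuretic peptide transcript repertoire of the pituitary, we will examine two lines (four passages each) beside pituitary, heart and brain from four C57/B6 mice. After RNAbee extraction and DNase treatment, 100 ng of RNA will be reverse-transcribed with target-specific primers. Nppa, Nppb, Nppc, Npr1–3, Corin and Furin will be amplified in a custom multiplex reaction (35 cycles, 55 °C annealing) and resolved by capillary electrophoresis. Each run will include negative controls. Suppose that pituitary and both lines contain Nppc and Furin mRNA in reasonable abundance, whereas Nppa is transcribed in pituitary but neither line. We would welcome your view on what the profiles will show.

The key result is a missing peak in a multiplex reaction, where a weak primer pair can drop out and make an expressed gene look silent. For that to mislead here, the Nppa primers would have to work in tissue yet fail in both lines. The same primer mix and cycling conditions serve every sample, so the Nppa product from pituitary and heart will demonstrate that the pair works in the multiplex. Nppc and Furin products from the lines will in turn confirm that their RNA was amplifiable. Primer failure is therefore not a credible explanation for the expected difference.

The profiles should show Nppc and Furin peaks at their predicted sizes in pituitary and in both lines, consistently across mice and passages. Nppa should appear in pituitary, and strongly in heart, but be undetectable in either line, with the negative controls blank. The lines would thus reproduce only part of the pituitary repertoire, sharing Nppc and Furin expression while lacking Nppa.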